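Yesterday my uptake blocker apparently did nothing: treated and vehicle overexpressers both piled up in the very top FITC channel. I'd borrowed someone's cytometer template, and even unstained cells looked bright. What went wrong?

The borrowed template almost certainly had the FITC voltage or gain too high. That makes unstained cells look bright and pushes both labeled samples off scale, hiding any inhibition. Those files can't be rescued, so you'll need to rerun.

Lower the setting until your brightest sample, the vehicle-treated overexpressers, sits about a decade below the top. Check that unstained cells fall near the bottom, clear any inherited compensation, and redraw the scatter gates. Then acquire everything at those settings and save your own template.

If unstained cells remain bright, flush the instrument and try a fresh aliquot to check for carryover or probe contamination. Also check whether your construct expresses GFP, which would call for a different probe color. If only labeled cells remain off scale, reduce the probe concentration or loading time.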